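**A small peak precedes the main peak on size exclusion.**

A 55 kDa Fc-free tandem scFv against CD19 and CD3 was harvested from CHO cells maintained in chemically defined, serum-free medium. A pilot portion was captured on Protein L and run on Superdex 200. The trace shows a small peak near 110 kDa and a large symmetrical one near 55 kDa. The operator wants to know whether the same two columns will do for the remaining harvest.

The same two columns are appropriate, and the early peak is most likely product dimer.

Extra cleanup becomes relevant when the starting material contains bovine plasma or serum. Protein L eluates can then include bovine IgG, albumin–product complexes and a kappa species of about 50 kDa that follows the monomer through size exclusion. In that setting, Protein G is used to trap IgG while the Fc-free product flows through. These cells grew in defined medium without serum, so there is no source of those bovine proteins. Protein G would add handling and losses with no IgG to remove, and bovine protein assays are unnecessary.

Process the remaining harvest as usual.

1. Clarify the supernatant by centrifugation and filtration. Dilute culture supernatant can usually be loaded directly, without ammonium sulfate precipitation.
2. Load it onto Protein L within the resin's capacity, and wash until absorbance returns to baseline.
3. Elute with acid and neutralize promptly, since prolonged exposure to low pH can encourage aggregation.
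4. Exchange into phosphate-buffered saline at pH 7.2, and compare product mass in the eluate with that in the load to check recovery.
5. Run Superdex 200 to separate aggregates, dimer and monomer. Collect narrow fractions where the peaks meet.
6. Check fractions on routine reducing and nonreducing gels, using about 500 ng per lane for silver staining. Intact product should run near 55 kDa. A noncovalent dimer will also run there, because SDS separates its subunits. Confirm product identity by blot or ELISA.
7. Pool the monomer fractions, leaving out the dimer shoulder, and measure concentration and binding activity.

If the early peak overlaps the monomer at full scale, reduce the injection volume or split the material across several runs. Once the pool shows the expected band and activity, proceed to the planned experiments.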